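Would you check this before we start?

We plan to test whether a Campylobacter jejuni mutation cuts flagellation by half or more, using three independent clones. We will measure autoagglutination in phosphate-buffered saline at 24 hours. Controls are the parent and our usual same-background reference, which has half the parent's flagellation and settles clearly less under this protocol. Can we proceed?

Reply: Phase variation is the usual concern, but your independent clones guard against it.

You are also reading partial damage through a downstream effect, which misleads if reduced activity still gives maximal output. Platelets keep their normal form when their pull is halved, probably for that reason. In C. jejuni, saline can similarly conceal defects that Tween-20 broth reveals.

However, this requires the readout to be flat across the range of interest, and your reference shows that yours responds to a halving. Go ahead in saline. Run triplicate tubes at matched starting densities, and compare each clone's percent autoagglutination at 24 hours with the parent and reference.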